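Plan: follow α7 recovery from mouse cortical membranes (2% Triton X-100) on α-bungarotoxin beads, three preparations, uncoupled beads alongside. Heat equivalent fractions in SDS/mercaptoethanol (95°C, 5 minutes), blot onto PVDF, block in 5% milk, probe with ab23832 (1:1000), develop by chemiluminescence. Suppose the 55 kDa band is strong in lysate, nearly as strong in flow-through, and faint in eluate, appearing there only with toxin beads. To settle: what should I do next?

Imagine that you read this as poor capture, spend weeks adding beads and extending incubations, and never shift the flow-through band. Your three preparations would agree and your uncoupled beads would stay clean throughout. Those controls show that the eluate signal depends on the toxin, but neither tells you what the lysate band is.

That is a serious gap for this target. α7 is scarce in cortex, antibodies against it are notorious for recognising other proteins, and the 55 kDa region is crowded with abundant ones such as tubulin. To produce your pattern, a cross-reacting protein would have to supply most of the lysate signal, which is quite plausible when it can outnumber α7 by orders of magnitude. It would pass straight into the flow-through while genuine α7 was captured. Your faint eluate band could then represent good recovery, since toxin binding gives it independent evidence of identity that the lysate band lacks.

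The alternative is that real α7 stays behind, because it is unassembled or the beads have too little active toxin. Some unassembled subunit is likely, and poor coupling is possible. However, toxin binding is very tight and the receptor load is small, so working beads should remove much of the assembled pool. I would put cross-reactivity first, although this blot cannot separate the explanations.

Your next step is to run wild-type and α7-knockout cortex through the same procedure, blotting lysate, flow-through and eluate together, before changing the capture conditions. I expect the lysate and flow-through bands to persist in the knockout and the eluate band to disappear. If so, stop calculating recovery from this antibody's lysate signal, and measure depletion of labelled α-bungarotoxin binding sites, with excess unlabelled competitor defining background. That assay is also your best move if knockout tissue is unavailable. Optimise the beads only if specific binding sites really remain in the flow-through.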